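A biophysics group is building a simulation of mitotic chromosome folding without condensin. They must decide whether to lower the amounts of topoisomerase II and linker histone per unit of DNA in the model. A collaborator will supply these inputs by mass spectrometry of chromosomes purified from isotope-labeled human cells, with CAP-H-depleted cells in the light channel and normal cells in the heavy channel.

**1. What could go wrong in the model if equal cell numbers are mixed before purification?**

The ratios would reflect chromosome recovery as well as protein per unit of DNA. Condensin-deficient chromosomes appear fragile, and their relative yield can fall by about half. The modelers might then halve a protein density that had never changed. Dividing by histone H4 afterward is not dependable, possibly because co-purifying material does not decline with the chromosomes.

**2. How should the collaborator obtain the inputs?**

The collaborator should isolate each population separately, pool about three preparations apiece, quantify DNA with PicoGreen and combine equal DNA masses. Only after finding core histone ratios near one should they calculate R_protein/R_H4, where R is light/heavy. That quotient multiplies the protein's normal density in the simulation.

**3. What should be checked before a parameter is changed?**

The shift should recur in independent pools and appear in images of intact cells, because purified survivors may be unrepresentative. The case for fragility is indirect and rests on one chicken cell line, so DNA yields per mitotic cell should also be compared.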